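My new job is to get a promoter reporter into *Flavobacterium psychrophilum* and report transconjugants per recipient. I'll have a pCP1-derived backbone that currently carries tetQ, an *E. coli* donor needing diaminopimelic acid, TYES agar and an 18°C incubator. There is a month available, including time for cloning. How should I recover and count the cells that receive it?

Whatever I choose, I'll be counting survivors and calling them plasmid carriers. When the event of interest is rare, a tiny proportion of ordinary cells getting past the selection can rival all the real ones. The plate would look equally healthy either way.

My ordinary cells are the recipients that receive nothing. Leaving out diaminopimelic acid deals only with the donor. So any leak would push my frequency upward, and might give me a respectable number for a mating that failed entirely.

I couldn't deduce which drug leaks, but it is known that tetracycline-TYES can produce hundreds of recipient colonies by days 6–7, even when the donor has no plasmid. Nobody knows why. Such a count would tell me nothing about transfer. Gentamicin gives true transconjugants in 3–4 days with a blank control, although that rests on one strain and medium.

I'll therefore replace the tetQ coding sequence with aac(6′)-aph(2″), keep the existing expression signals, and select at 10 µg/mL gentamicin. Alongside, I'll mate the plasmid-free donor, using the same cell numbers, plates and incubation. I'll look daily, pick while the control is empty, restreak beside the parent and confirm by extraction. Only then will I calculate (colonies × fraction confirmed) / (fraction plated × total viable recipients).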